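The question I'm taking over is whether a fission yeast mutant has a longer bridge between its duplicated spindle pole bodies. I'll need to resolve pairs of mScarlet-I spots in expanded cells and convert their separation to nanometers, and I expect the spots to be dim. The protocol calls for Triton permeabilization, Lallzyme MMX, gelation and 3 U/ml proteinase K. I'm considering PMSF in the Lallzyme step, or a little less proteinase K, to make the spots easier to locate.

Every bridge length will be a separation divided by an expansion factor, so I can't trade uniform expansion for brightness. Both my ideas would do that. Instead of fivefold cells throughout, I'd get unexpanded, twisted and two- to threefold cells mixed together. My own view is that Lallzyme's slight protease activity makes up for the scant proteinase K, and PMSF takes that help away.

The early Triton can go, though. It costs one mScarlet-I fusion about a third of its signal, so I'll check mine on a split fixed batch, at minimal and higher proteinase K.

I'll establish the dose for our Lallzyme lot and digest for two hours at 30°C. Gels will get 3 U/ml proteinase K, assayed by tyrosine release from casein, with 0.2% Triton for 30 minutes at 37°C. Any change in wall digestion means retitrating. Once that works, I'll add 0.05% fresh glutathione at gelation for whatever small gain it brings.

PMSF stays out, and both strains get the brightest treatment that expands them uniformly.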